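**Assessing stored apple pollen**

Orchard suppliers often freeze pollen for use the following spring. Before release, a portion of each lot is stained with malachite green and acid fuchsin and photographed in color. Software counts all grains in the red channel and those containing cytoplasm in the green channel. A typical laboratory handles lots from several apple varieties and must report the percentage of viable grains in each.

Calculate 100 × green count / red count using two different minimum areas. From hand-measured grains, set the red minimum below the smallest aborted grain and the green minimum just below the smallest viable grain of any variety. A shared low minimum can admit small stained blobs, probably extruded cytoplasm, which appear only in green and inflate affected varieties on every slide. Raising the green minimum loses no aborted grains, since red counts them. These blobs are known from grapevine, so check apple against overlays and manual counts for each variety.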